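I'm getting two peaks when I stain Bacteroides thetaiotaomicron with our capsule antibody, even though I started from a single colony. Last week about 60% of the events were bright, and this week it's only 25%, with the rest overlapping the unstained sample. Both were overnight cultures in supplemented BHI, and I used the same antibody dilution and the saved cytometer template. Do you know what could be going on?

This is most likely capsule phase variation. B. theta VPI-5482 has eight capsule loci, several controlled by invertible promoters, and cells switch between them even as a colony grows. An antibody against one capsule only stains the cells making that type, so a shift from 60% to 25% between cultures is quite plausible.

Growth state could contribute, since capsule expression responds to nutrients and growth phase, and overnights vary. Less likely, the dim peak contains debris or damaged cells. A DNA stain such as SYTO 9, if it suits your fluorophore, will exclude most debris, and microscopy should show intact unstained cells beside brightly ringed ones if switching is responsible. Too little antibody usually dims the whole bright peak, so only retitrate if that peak has moved.

For the next run, grow three or four separate colonies, plus duplicate cultures straight from the glycerol stock, in one batch of prereduced medium. Harvest at the same OD600, around 0.5, and stain equal cell numbers together, splitting one culture into two staining tubes. If those tubes agree while the colonies differ in percentage, with the bright peak staying put, phase variation is the likely answer. If they disagree, look at your washes and cell counts. Sampling again the next morning will show how much growth phase matters.

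To confirm it, use orientation-specific qPCR if your locus has an invertible promoter, or RT-qPCR if it doesn't. The best controls, if you can request them, are a strain expressing only your capsule and one lacking it.

For routine work, inoculate from single-use aliquots of one frozen culture, since picking colonies can increase the variation, and report the percentage positive and the median of the positive peak separately. If you need a uniform population, use the single-capsule strain, because sorted bright cells will drift back to a mixture.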